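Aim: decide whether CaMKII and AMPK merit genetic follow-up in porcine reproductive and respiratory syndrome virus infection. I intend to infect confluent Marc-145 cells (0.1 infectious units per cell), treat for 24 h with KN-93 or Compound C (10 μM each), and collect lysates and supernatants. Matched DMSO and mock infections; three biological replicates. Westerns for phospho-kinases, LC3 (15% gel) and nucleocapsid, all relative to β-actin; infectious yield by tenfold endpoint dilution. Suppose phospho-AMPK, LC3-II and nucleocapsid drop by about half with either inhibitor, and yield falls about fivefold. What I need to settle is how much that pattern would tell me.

Your yield begins with roughly a tenth of the cells being infected, followed by replication and some spread, so it depends on the monolayer staying healthy. A day of either drug could reduce it by killing hosts. For cell loss alone to explain a fivefold fall, though, you would need to lose something like 80 percent of them, which would be obvious and is unlikely in confluent Marc-145 at these doses. Detached cells also take their actin with them, so simple loss would not readily halve nucleocapsid relative to actin. Milder stress could contribute, particularly with Compound C, and a viability reading on treated mock wells would help size it.

Inside the surviving cells, the larger uncertainty is where else the drugs go. Compound C inhibits many kinases at 10 μM, while KN-93 binds calmodulin and affects ion channels. Those actions could plausibly explain the whole antiviral effect. Lower phospho-AMPK with KN-93 fits CaMKII acting upstream, but if infection raises phospho-AMPK and LC3-II, anything that slows the virus will lower both. LC3-II is also consumed in lysosomes, so its fall could mean less formation or faster clearance.

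Finally, the blot counts nucleocapsid left in cells, while the titration counts only released particles that remain infectious, so twofold and fivefold drops are compatible. Carried-over drug is diluted to negligible levels at the endpoint. Fivefold is 0.7 log, against a rough uncertainty of 0.3 log per titration, making it detectable if consistent but imprecise in size.

That pattern would be enough to justify genetic follow-up of both kinases, which is the decision you need. It would most likely reflect a real, modest reduction in virus production, without establishing kinase dependence or a CaMKII to AMPK to autophagy sequence. Go on to deplete AMPKα1/α2 and the expressed CaMKII isoforms, with rescue, and check whether the drugs still lower yield once their targets are gone.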